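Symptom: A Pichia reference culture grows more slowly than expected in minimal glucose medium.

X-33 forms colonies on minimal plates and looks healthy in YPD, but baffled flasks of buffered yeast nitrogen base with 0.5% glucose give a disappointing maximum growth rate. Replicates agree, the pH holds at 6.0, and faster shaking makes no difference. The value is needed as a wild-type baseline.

Such curves arise when histidine synthesis sets the pace. X-33 carries an impaired His4 (C557G), which suffices for colonies but slows growth. Repeat the measurement with 40 mg/L L-histidine in the overnight culture as well as the main flasks. Take hourly readings, fit the straight portion of ln(OD) versus time, and raise the dose until doubling it no longer steepens the line. Unsupplemented flasks will show how much you were losing. For the wild-type baseline, switch to Y-11430 (CBS7435), because supplementation leaves over 70 other GS115-derived mutations in place.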